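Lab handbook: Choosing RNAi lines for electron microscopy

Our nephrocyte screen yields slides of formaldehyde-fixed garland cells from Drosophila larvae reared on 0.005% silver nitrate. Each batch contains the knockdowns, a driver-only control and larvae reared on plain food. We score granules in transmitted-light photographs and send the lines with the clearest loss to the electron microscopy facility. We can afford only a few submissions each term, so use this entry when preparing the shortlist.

Granules appear because nephrocytes take up ingested silver and store it in lysosomes. These deposits can be merely yellowish until ultraviolet light turns them permanently brown, probably by reduction to metallic silver. A photograph therefore records light history as well as uptake. Scoring slides as they come, or keeping them dark, could send a healthy line to the facility. Develop every cluster equally before scoring it.

1. Warm up the mercury lamp, so that its output is steady.
2. Calibrate on a spare silver-fed control. Photograph it unexposed and after totals of 5, 10, 20 and 40 seconds through the DAPI cube. Choose the shortest time after which darkening stops. Ten seconds has worked with a 100 W lamp, but optics vary.
3. Fix the camera settings on a developed control, so that all images are comparable.
4. Locate clusters in brightfield, because searching under DAPI gives uneven doses. Record any fluorescent labels now, with equal exposures, since UV can bleach them.
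5. With the imaging objective in place, such as a 40x/0.75, **open the shutter through the DAPI cube for the chosen time on every cluster, even apparently empty ones.** Keep the objective, attenuation and fluorescence field diaphragm constant, and avoid overlapping exposures, so that doses match.
6. Close the shutter, photograph several planes in brightfield and focus-stack them, because granules lie at different depths.
7. Check the identically exposed controls. Silver-fed normal cells should have distinct brown granules and plain-food cells none, which ties the signal to silver.
8. Shortlist lines that still lack granules. A short fluorescent dextran pulse in fresh tissue helps separate failed uptake from failed lysosomal delivery.

Do not rank lines by shade. The colour change is a qualitative observation, the contrast gain is unmeasured, and darkness has not been shown to be proportional to silver content.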